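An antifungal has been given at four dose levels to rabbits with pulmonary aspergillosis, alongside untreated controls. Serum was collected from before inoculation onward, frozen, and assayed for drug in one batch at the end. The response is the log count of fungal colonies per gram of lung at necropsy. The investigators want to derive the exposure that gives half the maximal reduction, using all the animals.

Colony counts arise from viable fungus in the lung. A serum galactomannan index, by contrast, can include a high background that predates infection, so studies using it need baselines read before allocation. Here the response is culture, and circulating antigen forms no colonies. Keep all the animals.

Start with the untreated log count E0. Let exposure X produce a fraction X^H/(X50^H + X^H) of the maximal reduction Emax, with slope H. Subtracting gives E = E0 − Emax × X^H/(X50^H + X^H). That fraction equals one half when X = X50, so fit the curve as usual and report X50.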